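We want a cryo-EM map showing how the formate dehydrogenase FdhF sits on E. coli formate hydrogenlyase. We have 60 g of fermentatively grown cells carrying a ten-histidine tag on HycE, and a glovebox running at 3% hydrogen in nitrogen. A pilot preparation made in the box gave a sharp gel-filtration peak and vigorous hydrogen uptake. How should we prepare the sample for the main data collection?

Start from what puts FdhF into a map. Its density comes only from particles that still carry it, so useful particles equal total particles multiplied by FdhF occupancy. The resin selects for HycE, the uptake assay reports on the hydrogenase, and a sharp peak shows uniform size. A complex with no FdhF passes all three tests.

Occupancy depends on the atmosphere. Hydrogen is a substrate and can reduce the enzyme, which may weaken the attraction between HycF and FdhF. That explanation is unproven, but purification under hydrogen leaves only traces of FdhF, while air retains some. With occupancy near zero, more images will hardly help. It follows that you should work in air from lysis through grid freezing.

1. Sonicate 10–20 g of the cells in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT.
2. Clear at 4,000g for 15 minutes, then pellet membranes at 100,000g for one hour.
3. Extract for one hour in 0.5% LMNG, and keep 0.005% in subsequent buffers.
4. Load and wash nickel resin with 50 mM imidazole. Expect elution at about 70–300 mM.
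5. Gel-filter without imidazole and take the earlier of the two main species. The later lacks HycC and HycD.
6. Pool fractions in which the 80 kDa band accompanies the Hyc subunits, and identify it by mass spectrometry. Expect partial occupancy, and measure the yield before using more cells.
7. Freeze grids in air, and look for FdhF against HycB and HycF.

The price is roughly twentyfold lower hydrogen uptake, apparent damage to the [NiFe] site and proximal cluster, and some loss of the membrane arm. Describe the structure as air-exposed, and make a separate anaerobic preparation for active-site questions. The evidence comes from one laboratory, so let your own gel confirm retention.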